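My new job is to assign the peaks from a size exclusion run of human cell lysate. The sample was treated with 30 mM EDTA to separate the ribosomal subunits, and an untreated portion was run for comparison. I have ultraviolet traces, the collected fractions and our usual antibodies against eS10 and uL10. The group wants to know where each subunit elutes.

The assignments have to come from 18S and 28S rRNA, so I will measure both across each run. Our antibodies could mislead me because chelating magnesium releases some ribosomal proteins. I expect virtually all eS10 (RPS10) to elute late, without 18S, just as it would stay atop a gradient. Part of uL10 (RPLP0) should likewise appear without 28S. Since this has little testing across cell lines and buffers, I will blot right through the late fractions and accept a protein marker only if its profile matches the corresponding RNA.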